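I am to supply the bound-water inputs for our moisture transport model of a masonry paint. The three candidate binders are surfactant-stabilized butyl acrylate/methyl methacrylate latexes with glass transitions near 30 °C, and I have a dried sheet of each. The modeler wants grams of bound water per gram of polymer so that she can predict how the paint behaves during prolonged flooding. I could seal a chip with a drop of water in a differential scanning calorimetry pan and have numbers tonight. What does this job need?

Tonight's numbers would be too low for her purpose. These binders absorb water over days, and a chip scanned just after wetting holds roughly 15–50% less bound water than one immersed for a week. It also gives no freezing bound water peak, even at −60 °C, so the model would lose that category entirely. Because the shortfall depends on formulation, I can't apply one correction to all three.

I'll weigh dry chips, leave them in excess water for about a week, and reweigh them at loading. The gain is total water. Then I'll scan between −60 and 60 °C at 5 °C/min and read the cooling curve, where free water freezes near −20 °C and freezing bound water near −45 °C. Total water minus the free water calculated from its peak gives bound water, which I'll divide by dry mass.

She may assume these are equilibrium inputs, and a week doesn't guarantee that. I'll weigh spare chips daily and flag any binder still gaining. I'm telling her to expect the values next week, each with its soak time.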